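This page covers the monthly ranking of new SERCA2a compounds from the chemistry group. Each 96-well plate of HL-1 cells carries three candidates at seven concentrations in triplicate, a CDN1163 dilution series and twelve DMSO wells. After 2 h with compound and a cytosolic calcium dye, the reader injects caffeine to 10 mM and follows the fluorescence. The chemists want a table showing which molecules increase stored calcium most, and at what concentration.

Take both height and half-decay from every well, and never define CDN1163 as 100%. It raises the peak, but it also slows recovery with dose, from a few seconds to something approaching a minute. That inflates area and late fluorescence, and possibly the peak itself.

1. Pilot the top CDN1163 concentration, allowing two to three minutes. The slowing is documented under only narrow conditions, so our own traces must set the read length.
2. Collect 10 s of baseline and read at least every 2 s, leaving caffeine in the well. Washout would let SERCA contribute to the decay and change its meaning.
3. Calculate ΔF = peak − baseline, then score = 100 × ΔF / mean DMSO ΔF on the same plate. This keeps the control's side effect out of the denominator. A score near 150 can be useful.
4. Measure the time from the peak to baseline + ΔF/2, entering a lower bound if that level is never reached. Caffeine keeps RyR2 open, so this time mainly reports extrusion by the Na⁺/Ca²⁺ exchanger (NCX).
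5. Confirm that CDN1163 increases amplitude with dose. This shows that the plate responds, and its long tails are expected.
6. Plot score and half-decay against concentration. A taller peak with DMSO-like decay supports greater loading. Flag half-decays above twice DMSO as confounded, tuning this unvalidated cutoff to replicate variability. Write "slow clearance", because claiming NCX inhibition requires direct measurement.
7. Rank by maximal score and EC₅₀ using unflagged concentrations. List bell-shaped curves separately, and omit EC₅₀ when there is no plateau to define it.
8. Test hits for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, since reduced RyR2 leak could in principle also fill the store. Potency and rank order may differ from those in cells.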